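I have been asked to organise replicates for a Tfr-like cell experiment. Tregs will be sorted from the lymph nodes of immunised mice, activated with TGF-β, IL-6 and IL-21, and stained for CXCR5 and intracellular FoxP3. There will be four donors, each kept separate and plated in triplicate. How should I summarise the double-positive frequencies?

Counting wells as animals would be the usual concern, but separate donors let me avoid that. What catches my eye is using a stimulus for one trait while depending on another to survive. That fails when the existing trait is still easy to reverse.

FoxP3 induced in culture is like that, and IL-6 with IL-21 erodes it. Starting from naive cells, I would use only TGF-β, anti-IFN-γ and anti-IL-4 for 3.5 days, leaving IL-2 alone.

My cells, however, will arrive as Tregs from immunised animals. Such cells retain FoxP3 and gain CXCR5 in precisely this cytokine mixture, so the medium stays as written. I will calculate the double-positive percentage in each well, average the three wells for each mouse, and plot four donor values with their mean and spread.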